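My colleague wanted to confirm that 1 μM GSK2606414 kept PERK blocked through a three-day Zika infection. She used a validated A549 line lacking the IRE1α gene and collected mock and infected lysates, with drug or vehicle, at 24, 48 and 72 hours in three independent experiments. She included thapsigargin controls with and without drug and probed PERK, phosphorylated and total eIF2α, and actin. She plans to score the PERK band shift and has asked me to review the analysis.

Her plan is sound. A panel confined to PERK and its targets becomes misleading when the drug also changes IRE1α. In ordinary Zika-infected A549 cells, expect partly reduced IRE1α phosphorylation at 48 and 72 hours, though not at 24, with no clean separation by dose. The evidence for this is limited, but it justifies blotting phosphorylated and total IRE1α at every harvest in those cells. Her line has no IRE1α. There is no phosphorylation of that sensor to lose, so she can proceed with her usual panel.

First, she should check the controls. Thapsigargin should produce the slower-migrating PERK band, the drug should prevent it, and actin should show comparable loading.

Second, she should compare infected vehicle lanes with their matched mocks on each day. Infection must shift PERK before the absence of a shift can demonstrate inhibition.

Third, she should examine the infected lanes that received drug. Loss of the slower band, with the faster band still present, shows that PERK is blocked at that time.

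Fourth, she should measure the downstream consequence. With R defined as phospho-eIF2α divided by total eIF2α, percent inhibition is 100 × (1 − R with drug / R with vehicle). She should look over the totals separately, then compare log ratios with a paired test across her three experiments at each time.

Finally, she should base the verdict on PERK itself. Other kinases also phosphorylate eIF2α, so a remaining signal does not mean that the drug failed. Adding a late ATF4 blot would help only if infected vehicle cells still expressed it.

If the slower band appears with vehicle and disappears with drug on all three days, she can report sustained PERK inhibition in this line. She needs neither IRE1α blots nor a titration to separate the two sensors.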